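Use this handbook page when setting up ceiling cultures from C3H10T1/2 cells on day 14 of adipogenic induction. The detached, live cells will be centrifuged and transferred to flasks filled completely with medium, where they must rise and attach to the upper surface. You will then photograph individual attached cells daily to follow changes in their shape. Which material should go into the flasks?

Most people would skim the top and discard the pellet, and here that is correct. Cultured adipocytes can also pellet, which matters when a preparation is unfamiliar or full recovery is needed. This culture yields a floating layer, and only buoyant cells are wanted.

1. Spin at 200 × g for 3 minutes, because this brings up the layer.
2. Collect and wash that layer to reduce carryover of other cells.
3. Seed it and discard the pellet unchecked, since cells that sink cannot reach the ceiling.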